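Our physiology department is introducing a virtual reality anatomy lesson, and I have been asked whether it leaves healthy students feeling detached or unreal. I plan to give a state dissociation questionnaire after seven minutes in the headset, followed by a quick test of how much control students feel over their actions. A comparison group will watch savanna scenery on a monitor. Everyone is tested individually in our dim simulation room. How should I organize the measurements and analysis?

State dissociation scores can rise from simply watching quiet scenery alone in dim light. Absorption tends to increase across the board, while depersonalization/derealization (DPDR) increases in those with average or high trait dissociation. Against your savanna group, a headset that causes detachment could therefore look harmless.

The most valuable change is to make the comparison group read. Put a neutral factual piece, perhaps on Dutch painting, on the monitor for seven minutes in the same room and light. Instruct them, "Please read this article until I ask you to stop." Keep the scenery only if you can afford three groups.

Give a trait dissociation questionnaire on a different day. During the session, take separate DPDR and absorption scores before exposure, straight afterward and following the action test. That test should be immediate and short, because induced detachment may be gone in ten minutes or so. Assess agency both by questionnaire and implicitly, for example through the perceived timing of a keypress that causes a tone. High dissociators may report reduced agency even after reading.

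Write down your expectations. Among average and high dissociators, scenery should raise DPDR, reading should barely move it, and both should raise absorption. Low dissociators may report no change in DPDR.

Model each state score as condition × time × trait, with a random intercept per student. With three groups, test reading against headset and scenery together, then scenery against headset. Report headset against reading for your department's question.

Finally, estimate the readers' own change at low, average and high trait levels. If their DPDR increases, finding no group difference does not clear the lesson. Reading has only limited support, from mirror gazing work, so pilot it before relying on it for virtual reality.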